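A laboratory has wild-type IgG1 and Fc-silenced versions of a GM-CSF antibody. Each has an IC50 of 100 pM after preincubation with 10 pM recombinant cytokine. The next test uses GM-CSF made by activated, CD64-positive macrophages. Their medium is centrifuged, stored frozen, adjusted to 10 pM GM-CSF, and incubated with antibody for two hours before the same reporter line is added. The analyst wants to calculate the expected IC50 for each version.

The usual approach carries the soluble IC50 forward. Its flaw appears when producers keep secreting beside the reporters: a silenced antibody may then need about tenfold more, while CD64 anchoring seems to hold the wild type near baseline. Here only harvested medium enters the assay, so that flaw does not arise.

To see this, let C be total cytokine, A total bivalent antibody, and f the fraction of cytokine bound. Assume independent sites with dissociation constant Kd. At equilibrium, occupied sites equal fC and free sites equal Kd × f/(1 − f). Adding them gives:

2A = fC + Kd × f/(1 − f).

Half occupancy therefore requires A = C/4 + Kd/2. The reporter's response curve determines which value of f halves the signal, but that curve is the same in both tests. C is also unchanged, and no term involves the Fc.

Provided the antibody binds natural and recombinant GM-CSF equally well, predict 100 pM for both versions. Test ten threefold dilutions from 10 nM, fit four-parameter curves, and verify both plateaus.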